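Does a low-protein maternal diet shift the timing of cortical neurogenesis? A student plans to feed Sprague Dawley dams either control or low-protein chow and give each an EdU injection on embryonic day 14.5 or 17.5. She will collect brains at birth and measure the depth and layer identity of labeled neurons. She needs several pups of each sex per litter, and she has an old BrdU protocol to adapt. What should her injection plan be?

The plan follows from how a labeled neuron comes to be counted.

First, EdU enters cells that are copying their DNA shortly after the injection. Those that then stop dividing keep a strong label, so a single pulse marks neurons born around that day.

Second, the embryo carrying those neurons has to be born alive. Expected yield is therefore the number of dams multiplied by live births per dam at the chosen dose. Above 25 mg/kg EdU, litters are smaller, most likely because the compound is toxic. Copying a BrdU dose of about 50 mg/kg makes the colony average the wrong multiplier. At 10 or 25 mg/kg, EdU changes litter size little.

Third, the nucleus must be visible. A dose of 25 mg/kg marks distinct populations according to injection day, whereas detection at 10 mg/kg rests on anecdote. Together, these requirements point to one injection of 25 mg/kg in both diet groups. Her strain, her collection at birth and her injection days, which lie within E12.5 to E17.5, all suit that dose.

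Fourth, visibility also depends on staining, which can be improved without losing pups. She should freshly combine 0.1 M PBS, 5 mM CuSO4, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM Cy3 azide in that order, mixing each time and checking for transparency after the ascorbate. Permeabilized 50 µm floating sections then get 30 minutes at room temperature in darkness.

Finally, both yield and visibility can be checked early. She should begin with two or three control-fed dams, so that diet cannot confuse the comparison with untreated birth records, and stain one pup from each. E17.5 label should lie superficial to E14.5 label. Faint signal in regions born on the injection day calls for work on detection first. With normal litters and countable nuclei, she should run both diets at 25 mg/kg.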